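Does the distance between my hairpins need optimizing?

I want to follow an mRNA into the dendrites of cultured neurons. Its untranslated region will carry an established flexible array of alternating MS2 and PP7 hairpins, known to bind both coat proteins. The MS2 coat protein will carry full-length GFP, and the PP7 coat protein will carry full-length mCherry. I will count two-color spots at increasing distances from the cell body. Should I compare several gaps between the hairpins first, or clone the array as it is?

Best answer: Clone it as it is.

Spacing deserves attention when a rigid RNA has to bring two halves of a reporter together. With split NanoLuc on one rigid MS2/PP7 junction in lysate, a short spacer is bright, an intermediate one is dark and a longer one partly works. New designs of that kind need their spacers compared by measured brightness.

Each of your coat proteins carries a complete fluorescent protein. GFP and mCherry fluoresce on their own, so no halves have to meet. The array only needs to recruit them, and you already know that it binds both coat proteins. Rebuilding it with several gaps would cost you awkward repeat cloning to address a problem your design does not have.

Take the ordinary precautions. Confirm that the repeats survive cloning, keep coat protein expression low enough for spots to stand out, and image cells lacking the tagged RNA. Use single-color samples to check bleed-through, and align the two channels. Then count your dendritic spots with the existing array.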